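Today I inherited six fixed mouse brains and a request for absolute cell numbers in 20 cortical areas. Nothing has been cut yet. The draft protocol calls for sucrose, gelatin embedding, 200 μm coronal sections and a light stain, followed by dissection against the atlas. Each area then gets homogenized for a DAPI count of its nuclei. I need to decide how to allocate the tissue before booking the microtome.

I must leave one hemisphere per mouse unsectioned. Slicing and subdividing can cost roughly 25-30% of the nuclei, even if I skip washes and retrieve every visible scrap. I will count that side's cortex whole, matching outer borders and white matter trimming, and compute F = whole count / sum of areas. Each mouse's areas get multiplied by its own F before averaging, which assumes symmetry and uniform loss. I will report raw counts and factors too. Should a control fail, I can borrow 1.4, flagged as a weakly supported estimate spanning at least 1.25-1.6.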